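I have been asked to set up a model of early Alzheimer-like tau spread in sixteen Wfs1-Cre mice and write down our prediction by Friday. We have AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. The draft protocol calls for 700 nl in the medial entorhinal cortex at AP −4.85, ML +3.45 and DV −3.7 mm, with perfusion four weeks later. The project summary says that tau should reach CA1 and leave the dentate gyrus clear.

The depth and the prediction do not match. I can see the reasoning: Wfs1 neurons project to CA1, reelin neurons project to the dentate, and Cre picks the former. But that only works dorsally. At −3.7, I should expect dentate tau with weaker CA1 labeling, and we might wrongly blame the mouse line.

Since we want the early Alzheimer-like pattern, I will change DV to −3.3 and leave AP, ML and dose alone. Friday's prediction will be tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate.

How far can I trust that 0.4 mm? The evidence is modest, so I will promise neither a ratio nor a clean border. Before using the sixteen, I will inject a Cre-dependent reporter at each depth in age-matched mice, with the same volume and serotype. Wfs1 and reelin co-staining will identify the labeled cells, and I will follow their axons to stratum lacunosum or the dentate molecular layer.

Some needles will probably land deep anyway. I will ask a colleague to map each injection's center and ventral extent and classify it without seeing the hippocampus. Ventral cases will form their own group.

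I need both subfields measured, in serial sagittal sections about 0.9 to 3.2 mm from the midline. My threshold for a positive soma will be twice the human tau signal of negative neurons in that image. Counts divided by area give densities, and each mouse gets one score, CA1 minus dentate. I predict positive scores for dorsal hits and, with less confidence, negative scores for ventral ones.

Lastly, I must show that the tau traveled. I will add a few one-week animals, in which it should still be mainly entorhinal. I will also run in situ hybridization for the transgene, because Wfs1-positive CA1 cells could express stray virus themselves.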